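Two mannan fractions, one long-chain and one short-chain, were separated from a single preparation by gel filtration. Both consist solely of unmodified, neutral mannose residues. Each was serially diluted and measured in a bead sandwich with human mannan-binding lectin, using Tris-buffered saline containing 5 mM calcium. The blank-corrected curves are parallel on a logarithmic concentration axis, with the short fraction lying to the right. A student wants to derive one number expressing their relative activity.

Read off the concentrations at which the two fractions give the same unsaturated signal, and divide them, using the existing data.

To see why, note that signal arises when a chain is captured and then binds the detecting lectin. Parallel curves can be written as S = f(a × c), where S is blank-corrected signal, c is mass concentration, a is activity per unit mass and f is the shared response. On the rising part of f, equal signals require a(long) × c(long) = a(short) × c(short). Therefore R = c(short)/c(long) = a(long)/a(short). Calculate R at several signal heights to confirm that it is steady.

This ratio can mislead when one polymer is carboxylated. Its activity may then be understated at 5 mM calcium and partly restored at 30 mM or more, which calls for a calcium series. Here both fractions are neutral, so that cause is absent and the standard buffer is appropriate.

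Report that the short fraction has 1/R of the long fraction's activity under these conditions. The number describes combined capture and detection, and is not an affinity per residue.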